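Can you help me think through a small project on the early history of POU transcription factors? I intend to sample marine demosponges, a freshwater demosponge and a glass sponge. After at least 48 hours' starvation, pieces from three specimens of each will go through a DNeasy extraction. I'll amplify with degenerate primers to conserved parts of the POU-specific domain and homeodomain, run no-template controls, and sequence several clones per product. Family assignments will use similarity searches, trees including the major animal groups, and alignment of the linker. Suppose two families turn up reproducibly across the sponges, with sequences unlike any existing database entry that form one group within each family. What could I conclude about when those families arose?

If my date turned out wrong despite clean blanks, I would first suspect that the DNA was never the sponge's. No-template controls cannot see organisms living in the tissue, and starvation clears food without evicting residents. But bacteria, algae and fungi, which make up most of those residents, lack POU genes, so the source would have to be an animal such as a worm or crustacean. That could easily explain one stray clone, and novelty in a database would not exclude it. To explain the whole result, though, related animals would have to inhabit marine demosponges, a freshwater sponge and a glass sponge, amplify reproducibly, and form a distinct group in both families. I would expect residents to give scattered sequences near their own phyla, so this seems very unlikely. Carryover between samples would give essentially identical sequences across species, which the alignment would reveal.

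My other route to a wrong date is family assignment. These fragments are short, and divergent sponge sequences could attach to the wrong branch. To change the answer, the two groups would have to be, for instance, a sponge-only duplication masquerading as two established families. If each falls with a different family, and the linker and diagnostic residues agree, that is also unlikely, even if the deeper branching is poorly resolved.

So I would accept these as sponge genes and conclude that both families were already distinct in the last common ancestor of these sponges and the other animals carrying them, including bilaterians. The duplication separating them therefore predates that split, well back in the Precambrian. If sponges are the earliest animal branch, that means the ancestor of all living animals. This is a minimum age, so it does not say how much earlier they arose. Nor would I infer that undetected families arose later, since primer mismatches, introns or gene loss could hide them.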